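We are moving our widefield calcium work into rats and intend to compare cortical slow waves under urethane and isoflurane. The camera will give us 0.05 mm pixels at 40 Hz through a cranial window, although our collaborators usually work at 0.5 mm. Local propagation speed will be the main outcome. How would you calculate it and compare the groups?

Build the comparison across several pixel sizes. In anesthetized mice, coarsening calcium images can reverse a speed ranking even when both groups are processed identically. For rats, that is a risk to check in your own movies.

Detrend, filter at 0.1–5 Hz and z-score each pixel. Cluster upward crossings of Hilbert phase −π/2 into waves, then convert arrival times T to speed with v = 1/√((∂T/∂x)² + (∂T/∂y)²).

Most importantly, downsample the movies in steps to your collaborators' 0.5 mm and repeat the detection, adjusting the clustering parameters to each grid. Plot speed, planarity, wave count and interwave interval against spacing for both anesthetics. Planar waves on the coarse grids are no reassurance, and the finest estimate may not be the most accurate.

If the gap drifts, feed in simulated plane waves of known speed at 40 Hz with each group's noise. A matching drift points toward timing noise, so first try a spacing that recovers the known speed. Otherwise, real fine structure is more likely.

Publish the ranking with its range of spacings, or as scale-dependent if it changes.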